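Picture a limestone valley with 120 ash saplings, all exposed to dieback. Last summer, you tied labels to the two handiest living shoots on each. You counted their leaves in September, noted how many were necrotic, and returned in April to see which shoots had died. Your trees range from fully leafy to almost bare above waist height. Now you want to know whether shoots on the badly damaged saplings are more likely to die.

Ask yourselves where the handiest living shoot grows on a nearly dead sapling. Often it springs from the collar, and it is long and very leafy. You would think it doomed, with all those leaves so near the infected litter. Yet such shoots can have much less necrosis and spring mortality than ordinary ones. Average them in, and you flatter precisely the sickest trees.

So split your data. Begin by setting apart shoots with more than 20 leaves, and go back to record where each labelled shoot arises. Within each plot, graph both outcomes against leaf number and origin to see whether that boundary makes sense. Compare damaged and healthy-looking trees using ordinary shoots, and report the vigorous ones separately. Finally, put them back and see how far the answer moves.

Among ordinary shoots, expect similar leaf necrosis in both groups, but roughly fourfold odds of death on trees with dieback. Pooling can hide that difference.

Please don't call the sprouts resistant, though. The field evidence is limited, and it tells us neither why they escape nor for how long.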